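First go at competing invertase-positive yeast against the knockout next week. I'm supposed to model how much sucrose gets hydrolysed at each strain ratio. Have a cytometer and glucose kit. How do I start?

Start by measuring the hydrolysis rate per producer cell. Your first model is then: sucrose hydrolysis rate = rate per producer × producer fraction × total cell density.

1. Check that you can distinguish the strains. You need a constitutive fluorescent label in at least one, with pure cultures and a 50:50 mix to set gates. Otherwise, plate for the knockout's marker. Use counting beads if the cytometer doesn't measure volume.
2. Prepare derepressed cells. Glucose represses SUC2, so wash exponential cultures and give them two to three hours in 0.05% glucose medium, then wash again.
3. Measure hydrolysis at 0, 10, 25, 50, 75 and 100% producers in triplicate. Try a total OD of 0.1 in acetate buffer, pH 5, with 2% sucrose at 30 °C. Sample at 0, 10, 20 and 30 minutes, heating immediately at 95 °C for five minutes before spinning and assaying glucose. Use whole suspensions, because most invertase stays in the cell wall.
4. Calculate the rate. Each mole of sucrose releases one mole of glucose, so divide the glucose slope by producer density. Check uptake by giving cells a similar amount of glucose without sucrose, and correct for any loss.
5. Run the competition at the same ratios in buffered defined medium with 2% sucrose, starting near OD 0.01. Count at 0, 4, 8, 24 and 48 hours, and repeat the activity assay on washed samples at a couple of those times.
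6. Predict cumulative hydrolysis by multiplying the per-cell rate by the area under the curve of producer density against time, capped at the sucrose supplied. This assumes constant activity per cell, but denser producers may release enough glucose to repress SUC2. Check by plotting activity per mL of culture against producer density at each assay time in step 5. If it levels off, or per-cell activity varies with time, use the measured values. Add a Michaelis-Menten term if sucrose falls substantially.

Glucose in the growing cultures will underestimate hydrolysis because both strains eat it. Test your model against residual sucrose instead, measuring glucose before and after digestion with commercial invertase. Filter-sterilise your sucrose, since autoclaving can hydrolyse some.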